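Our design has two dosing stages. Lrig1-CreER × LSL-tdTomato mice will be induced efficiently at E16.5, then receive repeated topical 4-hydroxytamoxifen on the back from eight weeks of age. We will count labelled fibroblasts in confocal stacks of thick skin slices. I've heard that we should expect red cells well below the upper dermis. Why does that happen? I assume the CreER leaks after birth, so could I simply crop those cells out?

You should expect them with that schedule. Label builds up in the dermal sheath and also appears in reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer.

The reason is unsettled. Recombination without tamoxifen after birth is one possibility, since nearly half of fibroblasts express Lrig1 during anagen, compared with few in telogen. In that case, deep red cells need not descend from cells expressing Lrig1 at E16.5. Efficient induction is another candidate: sparse induction mostly marks arrector pili and dermal papilla, though efficiency has not been shown to explain the contrast.

Cropping would discard part of the normal pattern, so image the full depth. Add about three mice that receive neither tamoxifen nor 4-hydroxytamoxifen, matched for genotype, age and hair cycle stage. These provide the negative control that reticular dermis cannot. In each mouse, divide double-positive tdTomato and PDGFRα cells by all PDGFRα+ cells for every compartment, distinguishing sheath from reticular fibroblasts.

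Where the groups match, report the label as background. Where dosed mice exceed the controls, attribute that excess to your dosing schedule as a whole.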